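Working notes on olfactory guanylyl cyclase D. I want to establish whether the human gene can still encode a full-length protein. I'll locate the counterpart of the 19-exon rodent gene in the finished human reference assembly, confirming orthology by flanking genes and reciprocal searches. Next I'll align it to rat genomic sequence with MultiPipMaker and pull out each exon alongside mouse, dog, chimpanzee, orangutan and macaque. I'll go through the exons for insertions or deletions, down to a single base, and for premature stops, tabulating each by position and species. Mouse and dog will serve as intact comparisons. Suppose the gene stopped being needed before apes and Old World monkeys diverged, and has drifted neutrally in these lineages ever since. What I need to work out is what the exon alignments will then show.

Your lineages have had at least 25–30 million years to drift. Across roughly 3,300 coding bases, about 3% change per lineage means 100 substitutions, of which perhaps four create stops. Indels at roughly a tenth of that rate add several frameshifts, so an intact frame is very unlikely.

Your assemblies differ in quality, so sequencing errors won't cancel between species. However, finished human sequence has roughly one error per 10,000–100,000 bases or fewer, predicting well under one here, and most errors wouldn't disrupt the frame. Errors also wouldn't recur at the same position in independently assembled primates. Only lesions unique to a draft genome merit checking against reads.

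Rat is also distant enough that misplaced exon boundaries could mimic frameshifts, but intact mouse and dog sequences will expose most of these, and the close primate alignments will be clear.

Expect multiple frameshifts and premature stops, roughly ten or more in total, scattered across the human exons, possibly with damaged splice sites or missing exons. Most will be shared with chimpanzee and many with orangutan. Macaque will have its own set, plus any that arose before the split, while mouse and dog stay open. Your alignments should establish that the human gene is a pseudogene unable to encode full-length protein.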